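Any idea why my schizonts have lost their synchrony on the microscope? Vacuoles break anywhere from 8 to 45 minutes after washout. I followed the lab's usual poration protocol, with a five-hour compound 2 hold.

My first suspect is E64, if your poration protocol includes it. Besides blocking the final rupture, it can delay and scatter vacuole breakdown, so well synchronised cells look asynchronous. This isn't seen in every lab, so film the same preparation with and without it. Without E64, expect most vacuoles to break within about 20 minutes of washout, with a few stragglers. If the spread tightens, take your timings without it and keep a separate E64 dish for scoring whether poration happens.

If the spread remains, check that the medium in the dish is really at 37°C, since an unheated oil objective cools the very cells you are watching. Prewarm everything, wash two or three times quickly in a large volume, and remove all the supernatant.

Next comes a wide age range. Compound 2 only synchronises parasites that reach the block, so younger ones finish maturing on the microscope, while the oldest can deteriorate during five hours of waiting. Use a one to two hour invasion window, start the hold when segmenters appear, and try three to four hours. Light damage is also possible, and calls for lower power or fewer frames.

To tell these apart, smear the cells at washout and keep a washed aliquot at 37°C without E64, smearing it at 15 and 30 minutes. Prompt egress there points to the microscope or imaging mix, unsegmented schizonts point to age, and stalled segmenters point to washout or the hold. Existing movies still show whether cells porate, but confirm any timings taken in E64 without it.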